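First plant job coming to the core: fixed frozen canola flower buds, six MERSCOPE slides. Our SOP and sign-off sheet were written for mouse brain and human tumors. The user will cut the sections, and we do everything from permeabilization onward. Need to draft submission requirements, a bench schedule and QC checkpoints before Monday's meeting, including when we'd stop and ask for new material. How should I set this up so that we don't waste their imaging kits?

Set it up as a staged job: verify spare sections, image one real slide, and release the other five only after reviewing its data. The main plant risks are detachment and autofluorescence, and both show up before you thaw a cartridge.

For submission, ask for bud stages, fixation records (typically vacuum infiltrated 4% paraformaldehyde, then sucrose), a morphology image and RNA quality, ideally DV200 above 60%. Request 10 µm sections on MERSCOPE slides, three or four extra slides and a reserve block. They'll also need known markers in the panel and a canola verification probe, since the mouse and human controls won't work. Order that probe now.

Allow two weeks for the pilot, comparing clearing with and without a mild cellulase and pectinase treatment. Then start from this schedule, checked against your kit version and the pilot, since canola may need different timings:

- On day 1, permeabilize overnight in 70% ethanol.
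- On day 2, photobleach in 70% ethanol for 3 to 8 hours, imaging autofluorescence before and after at matched settings. Then hybridize for 36 to 48 hours at 37 °C.
- On day 4, wash, embed and clear with proteinase K for one day at 47 °C. Then hold in clearing buffer without enzyme at 37 °C for 1 to 4 days.
- On the run day, recheck background, bleach for another 3 hours if it's high, then stain and image.

I'd put four checkpoints on the sign-off sheet:

- After ethanol and again before embedding, the required organs must be flat and attached. Otherwise, request recuts with longer drying or coated slides.
- After clearing and staining, the gel must be attached, background low and nuclei distinct in DAPI. There's no established background cutoff, so calibrate against your pilot. Drop any transparency requirement, because cell walls survive clearing and usable sections can stay visible.
- At verification, spots must be distinct in the tissues of interest. Bleach again if needed, and exclude persistently bright pollen.
- After the first run, markers must localize correctly, with expressed genes well above blanks per barcode.

Ask for new material if DV200 is below about 40%, freezing damage is extensive, or adhesion or verification fails twice. On Monday, agree who pays for repeats and ask whether anthers are the main target, as they're the likeliest tissue to fail.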